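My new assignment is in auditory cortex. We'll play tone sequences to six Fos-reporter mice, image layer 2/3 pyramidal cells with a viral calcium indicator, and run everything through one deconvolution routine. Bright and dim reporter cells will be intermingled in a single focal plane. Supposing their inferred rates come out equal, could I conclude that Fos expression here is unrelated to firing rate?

Signal loss with depth would be most people's objection, but these cells share a plane.

What bothers me is that the groups are biologically different, and I'm measuring them indirectly. Any trait that alters the conversion from process to readout can create a difference or cancel one. Lung cultures offer a possible example: a line that seems slow to transport nanoparticles may simply sit under deeper surface liquid, which the particles must cross first.

My equivalent of liquid depth is fluorescence per spike. In hippocampal slices, Fos-induced CA1 cells give smaller transients for the same spikes, although their kinetics and intrinsic electrophysiology resemble their neighbours'. If cortex does likewise, equal inferred rates would conceal extra firing, or a different spike pattern, in the bright cells.

The evidence is thin and the mechanism unknown, so for cortex this is only a suspicion. I'll patch neighbouring bright and dim cells expressing our indicator, evoke counted spikes and bursts, and compare integrated ΔF/F per spike. Then I'll add in vivo levels of noise and see what fraction of spikes our routine recovers in each group. Until then, I could claim only similar inferred rates.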